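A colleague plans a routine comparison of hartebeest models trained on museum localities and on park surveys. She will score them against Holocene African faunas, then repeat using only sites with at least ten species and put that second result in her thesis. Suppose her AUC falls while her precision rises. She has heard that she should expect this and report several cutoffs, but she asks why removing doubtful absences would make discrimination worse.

The direction is established for these hindcasts. Filtering lowers specificity, the true skill statistic and AUC, tends to raise sensitivity and precision, and leaves differences among training datasets in place.

The likely reason is that rich sites lie disproportionately where the models predict suitable conditions, with or without hartebeest. Her filter would then mostly take away sites predicted unsuitable. Those lacking hartebeest were correct absences, so specificity would fall. Those containing it were misses, so sensitivity would rise. Rich assemblages may also mix more centuries or habitats than one grid cell and time slice represent. Separately, higher prevalence alone can lift precision.

The weakness in her plan is that it reports one filtered result as the better test. She need not settle the cause to repair that, because filtering serves as a robustness check under either explanation.

She should keep predictions and thresholds fixed and add intermediate minimums, such as two, four, six and eight species. Her thesis should show scores, site counts and prevalence from the unfiltered set through to ten, and judge museum against park data by whether their difference persists.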